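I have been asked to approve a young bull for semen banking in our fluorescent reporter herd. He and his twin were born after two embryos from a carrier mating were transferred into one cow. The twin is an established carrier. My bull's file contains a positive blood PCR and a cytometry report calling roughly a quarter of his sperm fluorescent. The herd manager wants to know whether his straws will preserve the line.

The twin is what gives me pause. Cattle twins usually join placental circulations and exchange blood stem cells, so that PCR could be detecting his sibling's DNA.

Can the sperm report settle it? I don't think so. In marmosets, which also share fetal blood, a non-carrier can have fluorescent sperm with no detectable transgene in them. The evidence is slight, and I don't know whether bulls do the same, but the cytometer sees protein and calves inherit DNA.

I will request transgene PCR on his sperm beside known positive and negative samples. I will also grow skin fibroblasts, freeze and thaw them, and reculture for at least five days before PCR with a host-gene control. I need to check that this removes blood-derived cells in cattle, so I will include a heifer born with a bull twin, whose treated culture should lack SRY.

If both his samples are positive, I will approve banking. If both are negative, I expect no transmission. Anything faint or contradictory means repeating with purified sperm, since semen can contain immune cells.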